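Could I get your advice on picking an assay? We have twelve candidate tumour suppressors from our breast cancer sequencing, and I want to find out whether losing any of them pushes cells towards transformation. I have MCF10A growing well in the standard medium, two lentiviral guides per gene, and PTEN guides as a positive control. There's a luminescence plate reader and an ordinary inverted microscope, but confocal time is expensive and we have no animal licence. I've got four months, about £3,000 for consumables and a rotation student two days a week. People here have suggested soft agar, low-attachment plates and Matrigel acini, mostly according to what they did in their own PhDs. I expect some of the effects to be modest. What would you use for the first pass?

I'd use growth in 96-well ultra-low-attachment plates, read with an ATP assay such as CellTiter-Glo 3D. It takes about a week, suits a part-time student, and allows enough replication to see modest effects. Soft agar takes three to four weeks, and single knockouts in MCF10A often give few colonies, while acini are laborious to score across 24 guides.

Spend the first month making selected pools from early-passage cells, including PTEN and two negative controls, ideally guides that cut harmless loci. Check editing by Sanger sequencing with TIDE or ICE, and freeze stocks. Meanwhile, pilot the controls at 1,000 to 3,000 strained single cells per well in flat-bottomed plates, with EGF at the usual 20 ng/ml, about 1 ng/ml and zero, since full medium can mask an advantage. Choose the condition that best separates PTEN from the negatives. Adding 0.5% methylcellulose helps if aggregation is heavy.

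In months two and three, run each guide in four wells, on three separate occasions, with controls on every plate and PBS in the edge wells. Normalise day 7 to a day 0 reading, because seeding errors can be as large as your effects. Run ordinary attached plates alongside for three to four days, with and without EGF. These distinguish anchorage independence from faster growth and cheaply reveal EGF independence.

Call a hit when both guides exceed the negative control range consistently across runs. Use the remaining time to test the best two or three genes from fresh transductions in soft agar, or in acini scored by phase contrast if they suggest polarity or adhesion functions. The budget should stretch, but price the plates and ATP reagent first.

If PTEN barely separates in the pilot, make low-EGF attached growth your primary screen. If PTEN works but the candidates don't, try a sensitised background such as TP53 loss before dismissing them, as many suppressors need a cooperating lesion.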